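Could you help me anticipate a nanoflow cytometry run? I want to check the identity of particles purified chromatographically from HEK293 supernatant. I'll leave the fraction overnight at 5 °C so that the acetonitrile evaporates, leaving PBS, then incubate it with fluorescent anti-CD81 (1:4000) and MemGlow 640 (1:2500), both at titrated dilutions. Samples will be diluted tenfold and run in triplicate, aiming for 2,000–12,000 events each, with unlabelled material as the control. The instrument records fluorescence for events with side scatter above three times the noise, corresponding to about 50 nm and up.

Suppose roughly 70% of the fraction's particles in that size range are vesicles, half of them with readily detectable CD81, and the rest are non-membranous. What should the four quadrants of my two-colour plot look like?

Let's start with what gets a dot on our plot. Side scatter triggers the recording, so a large enough particle counts whether or not it fluoresces. Free antibody and dye molecules are too small to trigger. Out of 100 events, we therefore start with 70 vesicles, 35 of them detectably CD81-positive, and 30 other particles.

Could acetonitrile change that? Evaporation at 5 °C may be incomplete, and substantial residual solvent could disturb membranes or antibody binding. However, a small, open fraction should lose much of it overnight, and the few percent that might plausibly remain is unlikely to erase either signal. We would worry more about a deep, narrow tube.

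Next, could MemGlow inflate our membrane count? It can form aggregates, but these are largely self-quenched, and we are using a titrated amount followed by tenfold dilution. Shifting a quadrant by several points would take hundreds of extra events in a 5,000-event run, which seems unlikely. Unlabelled material cannot reveal these, but both reagents in PBS would. MemGlow can also stain lipoproteins, although they would have to form a sizeable share of our non-membranous particles, and nothing given points to that.

So, with MemGlow on the horizontal axis and CD81 on the vertical, we expect roughly 35% in the upper right (CD81-positive vesicles), 35% in the lower right (vesicles without detectable CD81), 30% in the lower left (non-membranous particles), and almost nothing in the upper left. For 10,000 events, that is about 3,500, 3,500, 3,000 and a sprinkling. The two right-hand populations may merge into a continuum because CD81 copy number varies, while our unlabelled control should sit almost entirely in the lower left.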